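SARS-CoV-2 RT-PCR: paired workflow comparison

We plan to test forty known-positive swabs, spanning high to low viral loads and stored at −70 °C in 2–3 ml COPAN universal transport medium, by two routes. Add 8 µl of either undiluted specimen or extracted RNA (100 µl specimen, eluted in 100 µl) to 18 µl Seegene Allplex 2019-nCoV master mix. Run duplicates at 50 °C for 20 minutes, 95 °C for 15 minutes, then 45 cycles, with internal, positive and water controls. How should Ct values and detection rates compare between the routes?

I notice first that extraction gives no concentration advantage here. With 100 µl in and 100 µl out, both routes nominally deliver the RNA from 8 µl of specimen. Equal Ct values would follow if the enzymes treated the two inputs alike.

But this mix was designed for purified RNA in a nearly salt-free eluate. Universal transport medium contains balanced salts, sucrose, gelatin and albumin, and the swab adds mucus. At 8 µl in 26 µl, it makes up 31% of the reaction, adding roughly 40 mM sodium salt to an already optimised buffer. A few percent of medium would probably be tolerated, but I expect this much to impair reverse transcription and multiplex amplification.

The kit also assumes that the RNA is free and protected from nucleases. Freezing and thawing will open some virions, but the 95 °C step comes after reverse transcription, too late to help, while specimen RNases can act during the 50 °C incubation. These losses should outweigh the modest loss during extraction.

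I therefore expect the undiluted direct route to give later Ct values, roughly by several cycles and varying by specimen and target, with a lower detection rate. Strong positives should mostly survive, while weak ones will drop out and some internal controls will be delayed or fail. Clean positive and water controls won't reveal this. Before using all forty, I would pilot a roughly fivefold dilution in nuclease-free water with brief heating, optionally after proteinase K. Dilution costs about 2.3 cycles, which relief of inhibition may well repay.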